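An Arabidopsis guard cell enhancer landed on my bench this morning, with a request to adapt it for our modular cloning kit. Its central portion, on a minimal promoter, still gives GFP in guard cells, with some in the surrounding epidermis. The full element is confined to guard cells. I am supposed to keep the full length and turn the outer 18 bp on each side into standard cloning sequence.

Surviving the loss of its ends doesn't mean this enhancer will survive having them rewritten. Spacing and junctions differ, and a core that works alone can go silent between substituted flanks. The extra epidermal signal suggests that trimming has already altered its control. I'll compare deletions with equal-length replacements of the left, right and both ends, scoring guard cells and their neighbors in independent transformants beside the original. Any silence gets rechecked with another filler. I can't predict the outcome in plants, so the native ends stay until then.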